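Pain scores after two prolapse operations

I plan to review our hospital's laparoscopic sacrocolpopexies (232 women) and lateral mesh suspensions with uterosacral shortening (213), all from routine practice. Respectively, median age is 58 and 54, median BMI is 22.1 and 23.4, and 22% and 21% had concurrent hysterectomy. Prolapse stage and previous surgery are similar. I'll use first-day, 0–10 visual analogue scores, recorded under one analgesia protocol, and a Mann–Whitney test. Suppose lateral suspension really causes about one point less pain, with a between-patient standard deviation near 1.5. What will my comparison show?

I'll start with the size of the signal. With 232 and 213 women and a standard deviation of 1.5, the standard error of the mean difference is about 0.14 points. A one-point effect is therefore about seven standard errors, leaving plenty of room for small imperfections.

My first question is whether these scores suit the test. Mann–Whitney was developed for independent, continuous observations, whereas pain scores are bounded and often rounded, producing ties. To lose much information, I'd need most women piled on one value, such as zero. A standard deviation of 1.5 on the first day after surgery suggests a spread across several values, and the usual tie correction handles that well. The shared analgesia protocol also makes the scores reasonably comparable.

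Next I wonder about confounding, since the operations weren't randomised. The lateral suspension group is four years younger and 1.3 BMI units heavier. Even allowing a generous rough effect of 0.3 points per decade, age would shift the comparison by only about 0.1 point, and I'd expect less from so small a BMI gap. Younger patients tend to report more pain, so this would slightly shrink the advantage. Hysterectomy, stage and previous surgery are balanced. Unmeasured differences in surgeon or period remain possible, but they would need to contribute most of a point in the opposite direction to hide the effect, and nothing here suggests that.

I expect the comparison to show clearly lower pain after lateral suspension, by about one point, with p very likely below 0.001 and a 95% interval of roughly 0.3 points either side of the mean difference. A randomly chosen lateral suspension patient would have the lower score in roughly 68% of pairings, splitting ties evenly. Adjusting for age and BMI should change little, although the review alone would establish an association rather than prove causation.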